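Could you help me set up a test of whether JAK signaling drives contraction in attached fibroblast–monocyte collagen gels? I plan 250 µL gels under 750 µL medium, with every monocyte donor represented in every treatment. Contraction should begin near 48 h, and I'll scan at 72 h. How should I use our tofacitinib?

Donor variation is the usual concern, but your design lets each donor serve as their own control. I would think harder about the two quiet days before anything moves. A slow response can depend on different signals at different stages, so an inhibitor's verdict may depend on when it arrives.

In these gels it does. Tofacitinib at 1 µM leaves contraction intact if given only at the outset, yet largely prevents it if given at 24 h. Nobody knows why the early dose fails, and the TGF-β receptor inhibitor SB-505124 behaves the other way round. Dosing only at setup could lead you to dismiss JAK wrongly.

Make addition time a variable. Cast the gels without drug, let them set for an hour, and call the addition of medium 0 h. Run vehicle, early and delayed arms in triplicate for each donor. Give 10 µL of 100 µM tofacitinib to the early arm at 0 h and to the delayed arm at 24 h, adding it to the existing medium and giving the other arms vehicle each time. Check that vehicle gels haven't begun contracting at 24 h, and make delayed drug against vehicle your primary comparison.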